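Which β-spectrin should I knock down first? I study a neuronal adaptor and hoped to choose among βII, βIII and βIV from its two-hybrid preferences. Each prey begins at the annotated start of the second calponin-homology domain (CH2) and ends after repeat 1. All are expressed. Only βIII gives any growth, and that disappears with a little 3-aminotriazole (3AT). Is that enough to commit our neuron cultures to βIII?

Not yet, because your ranking may reflect how well each prey hides its site. Dropping CH1 leaves the first helix of CH2 in place, and in β-spectrins that helix can reduce a strong interaction to almost nothing. Your best partner could be one of the blanks.

Align all three with mouse βII-spectrin and remake each from the position equivalent to residue 185, about sixteen residues into CH2. Leave the other end unchanged. Test the three new preys beside the originals at 0, 1, 2, 5 and 10 mM 3AT, then in larger steps to 200 mM, with empty-bait controls and expression blots.

Compare within each pair to see whether the helix inhibits, since that should not be assumed for every paralogue. Then compare the shortened preys with one another. If βIII still leads, your choice is better founded, although tolerance is no measure of affinity. If all three become strong, use adaptor point mutants to distinguish shared recognition from stickiness. The knockdown must then establish whether the interaction matters in neurons.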